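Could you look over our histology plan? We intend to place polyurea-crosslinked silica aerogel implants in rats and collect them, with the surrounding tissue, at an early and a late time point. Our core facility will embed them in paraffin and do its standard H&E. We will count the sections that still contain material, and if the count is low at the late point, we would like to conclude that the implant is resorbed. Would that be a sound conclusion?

Not as planned, because staining alone can remove your implant. This aerogel survives processing and can be sectioned, but in 5 µm paraffin sections it adheres poorly to poly-L-lysine, silane and Superfrost slides and readily detaches early in H&E. Your count could mistake that loss for resorption.

Ask the core explicitly for egg albumin-coated glass, which holds the aerogel through staining and coverslipping. Before they cut the batch, have them take a block with implant visible at its face and mount several alternating sections on albumin and on their usual slides. They should dry and stain these together, looking for aerogel before dewaxing and again after coverslipping.

Absence before dewaxing points to cutting or transfer. Retention only on albumin means they should use albumin, while retention on both means their usual slides suffice. Loss from both means albumin alone is not enough in their hands.

Record each implant's size and condition at retrieval too. Start counting once the slides have passed this check, and never score a gap alone as degradation.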